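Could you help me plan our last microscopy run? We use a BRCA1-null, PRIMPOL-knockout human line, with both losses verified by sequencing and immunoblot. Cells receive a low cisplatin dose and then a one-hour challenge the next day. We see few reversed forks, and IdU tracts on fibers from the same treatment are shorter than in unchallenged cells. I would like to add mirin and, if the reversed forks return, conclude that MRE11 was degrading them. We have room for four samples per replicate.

Your approach is sound for this line. Mirin rescue becomes hard to interpret when a pre-dose increases PRIMPOL repriming, because the drug also acts on that gap-forming pathway and may shift forks toward reversal. Your cells have no PRIMPOL to increase, and their shortened tracts already fit degradation. Go ahead with the ordinary inhibitor comparison.

1. Pre-dose all cultures as before. Use your four samples for no challenge, no challenge plus mirin, challenge alone, and challenge plus mirin. Match the solvent across dishes, and keep mirin present throughout the challenge period.

2. Harvest the cultures at the same time. Crosslink with psoralen, enrich replication intermediates and prepare grids in parallel, so that handling does not differ between conditions.

3. Code the grids and score them blind, using your established criteria for four-way junctions. Divide reversed forks by all scorable forks to obtain the frequency for each sample.

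4. Run your usual fibers on sister dishes. Give IdU for 20 minutes and then CldU for 60 minutes, with cisplatin and mirin as assigned. Measure IdU lengths on two-color fibers and check whether mirin prevents the shortening you already see.

5. Repeat with independent cultures. Calculate the difference between mirin and solvent within each replicate, and report its uncertainty across replicates. The unchallenged pair shows how much of the effect is present before the second dose.

If mirin restores both reversal and tract length, conclude that reversed forks form and undergo MRE11-dependent degradation. Recovery need not be complete, since inhibition may be partial and other nucleases can contribute. If neither measurement responds, check that your mirin stock is active before revising the model. There is no need to spend microscopy slots investigating PRIMPOL-driven adaptation in these cells.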